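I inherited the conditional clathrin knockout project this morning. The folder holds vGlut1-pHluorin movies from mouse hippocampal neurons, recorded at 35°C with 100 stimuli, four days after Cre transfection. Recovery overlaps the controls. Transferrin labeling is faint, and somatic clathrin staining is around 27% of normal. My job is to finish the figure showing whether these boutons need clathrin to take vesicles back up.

I should keep depleting to 10% residual clathrin or less before drawing conclusions. At roughly a quarter, faint transferrin alongside normal recovery is expected even if retrieval needs clathrin. The collapse comes around an eighth, and recording at 35°C should not prevent it.

I'll run both assays daily and graph each against background-corrected somatic staining, transfected divided by untransfected. A flat retrieval curve would show tolerance only over the range I covered. Published findings are mixed, so I need these graphs to test whether that threshold applies to our neurons.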